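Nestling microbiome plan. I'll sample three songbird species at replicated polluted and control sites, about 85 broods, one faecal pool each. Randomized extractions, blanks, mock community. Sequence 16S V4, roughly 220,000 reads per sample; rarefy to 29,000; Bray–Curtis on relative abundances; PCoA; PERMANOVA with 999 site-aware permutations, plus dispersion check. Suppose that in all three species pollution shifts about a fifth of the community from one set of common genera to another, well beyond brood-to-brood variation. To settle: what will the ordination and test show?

The PCoA should show polluted and control broods separating within each species, and PERMANOVA should support a pollution effect, given enough replicate sites for the permutation test.

Moving a fifth of the community between genera corresponds to a Bray–Curtis dissimilarity of about 0.2 between the average polluted and control profiles. Since this is well beyond brood-to-brood variation, it should appear on a leading axis. If the bird species differ strongly, they may occupy the first axis, with pollution on a later one. If the same genera change in all three, the displacements will be roughly parallel.

Rarefying from 220,000 to 29,000 discards about 87% of the reads, so could it hide the shift? That would require the signal to lie in taxa represented by only a handful of reads. Here it lies in common genera. A genus at 5% retains about 1,450 reads, with a sampling error of roughly 0.13 percentage points, and even one at 0.1% retains about 29. The shift itself amounts to around 5,800 reads per sample. The very rare taxa that drop out carry almost no weight in Bray–Curtis, and subsampling treats all groups alike. Using every read would give practically the same picture, so 29,000 is ample.

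With species included in the model, pollution should explain a clear share of the remaining variation. The exact p-value depends on how many distinct site arrangements can be permuted, with 0.001 the lowest obtainable from 999 permutations. The dispersion check should be unremarkable if the groups have similar spread, and separated centroids will show that composition has moved.

The result to report is a consistent difference in nestling faecal communities between polluted and control sites across all three species, along with its R² and the common genera that rose and fell.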